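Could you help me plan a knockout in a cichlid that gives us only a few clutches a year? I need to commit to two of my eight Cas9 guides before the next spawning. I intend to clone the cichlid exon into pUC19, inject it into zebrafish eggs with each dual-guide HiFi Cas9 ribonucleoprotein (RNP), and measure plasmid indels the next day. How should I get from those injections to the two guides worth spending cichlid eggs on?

Most people would lyse the embryos whole and discard guides that give few indels. That risks losing good guides, because whole zebrafish lysate shows too little plasmid editing. This comes from practical experience rather than a documented comparison, but make nuclear isolation the center of your plan.

Inject 10 pg of plasmid into the one-cell cytoplasm, followed by 3 fmol of RNP into the yolk. After 24 hours at 28°C, dechorionate and wash 20 embryos per guide. Homogenize them in 20 μl of ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6) and pellet at 10,000×g. Resuspend in 200 μl of buffer, underlay with 200 μl of cold 1 M sucrose in PBS, and spin at 5,000×g. Repeat the cushion once. Every spin takes 8 minutes at 4°C.

Digest the nuclei with proteinase K, heat-inactivate, amplify with backbone primers, and analyze Sanger traces by TIDE. The values give a rough order rather than exact cichlid editing rates. Take the two highest-scoring guides from the nuclear samples to the spawning.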